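Why would the same inhibitor work well on a transporter in one membrane and badly in another? From my reading, a greasy compound that travels through the lipid to its binding site can look much weaker in short, saturated lipids, possibly because it enters them poorly. The protein stays active, so nothing seems amiss. What I take from this is that an assay can end up reporting access when I think it is reporting on the target.

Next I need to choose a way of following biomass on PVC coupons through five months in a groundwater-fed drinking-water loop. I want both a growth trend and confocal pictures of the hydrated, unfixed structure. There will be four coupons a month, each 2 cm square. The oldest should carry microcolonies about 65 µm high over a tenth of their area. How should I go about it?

Any stain I use must travel through a microcolony, as the inhibitor must through lipid. But I can't swap my barrier for a friendlier one, and it thickens with the very growth I want to measure. Counting bright voxels would shortchange the later months most.

Even with so little surface covered, clusters can appear as empty shells, probably because dye fails to reach the middle. Four to ten times as many cells can then give the same biovolume.

I'll try longer or stronger SYTO9 staining on mature film, though I'll need counts to tell whether it helps. Each month I'll cut the coupons in two and examine vertical sections through the biggest microcolonies on one half. I'll sonicate the other for three minutes in filtered, dechlorinated water, scrape, rinse and pool, then measure cells and intracellular ATP per area. If cores stay dark, the pictures will describe structure, and the growth trend will come from counts and ATP.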